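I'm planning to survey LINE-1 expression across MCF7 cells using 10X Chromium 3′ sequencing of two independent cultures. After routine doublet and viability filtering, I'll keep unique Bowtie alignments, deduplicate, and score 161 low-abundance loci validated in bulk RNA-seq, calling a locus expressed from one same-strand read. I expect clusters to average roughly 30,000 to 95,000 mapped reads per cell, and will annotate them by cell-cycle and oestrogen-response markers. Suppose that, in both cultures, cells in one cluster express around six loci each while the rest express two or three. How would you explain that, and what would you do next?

My first explanation would be sequencing depth, if that cluster is among the deepest. With low-abundance loci and a one-read threshold, detections rise almost in proportion to the molecules sampled. Your clusters span about threefold in depth, enough to turn two loci into six with no change in relative expression. Both cultures would reproduce that, since larger or cycling cells consistently yield more RNA.

I'd plot loci detected against depth, downsample cells to equal deduplicated counts, and compare pooled LINE-1 counts per million for each cluster in each culture. If the excess survives, I'd then look at whether it tracks cell-cycle or oestrogen-response markers.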